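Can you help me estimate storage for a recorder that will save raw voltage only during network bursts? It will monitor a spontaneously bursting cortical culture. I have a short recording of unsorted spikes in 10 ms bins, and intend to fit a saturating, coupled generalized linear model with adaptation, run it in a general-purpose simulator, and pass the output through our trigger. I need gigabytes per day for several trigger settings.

Your storage depends on time spent bursting, and in this model that depends on how counts are sampled. Negative-binomial noise brings bursts to an earlier end. Run such a fit with a simulator's usual Poisson draws and you get frequent, protracted bursts, which inflates each saved file. Fit under Poisson instead and bursts become so sparse that you would budget for too few files.

First fix the shape r near the per-electrode count separating background from bursts. Fit with negative-binomial counts, whose variance is λ + λ²/r for mean λ, and install that sampler and r in the simulator with the parameters.

Next, let the model run on its own spikes over several seeds and apply each trigger setting. Multiply the fraction of time saved by your raw data rate in gigabytes per second, then by 86,400.

Even this model gives somewhat short durations and intervals and misses closely paired bursts, so pass your real recording through the trigger too. Size the storage from the negative-binomial runs, checked against that recording.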